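In 9:1 polylactic acid:polyethylene oxide (PLA:PEO) printed at 210–220 °C with 2 wt% octenidine dihydrochloride, almost none of this antiseptic comes out in water, while nearly all comes out within three days in 2 wt% Tween 20, a surfactant. Choosing water because the purchased salt dissolves in it therefore greatly understates releasable drug. Drug-loaded PLA without PEO shows a smaller gap, releasing almost nothing in water and about a tenth in Tween.

Heating the drug alone at 220 °C for five minutes leaves it sparingly water-soluble but still antibacterial. This solubility loss probably contributes to the low release, although the polymer could instead hold the drug until Tween loosens it.

Use Tween to measure releasable drug from the PLA:PEO prints, and run a medium relevant to the intended use alongside. Culture media release only about a tenth or less, and whether Tween predicts delivery to a wound isn't established.

To check your formulation:

1. Dissolve 20 g Tween 20 in 980 g water.
2. Shake matched, weighed specimens at 37 °C for 72 hours, each in 20 mL of water, Tween solution or the use-relevant medium.
3. Measure the released drug. Absorbance at 280 nm is workable, with standards in each medium and drug-free prints as blanks.
4. Calculate the released fraction as concentration × volume / drug load, correcting for any samples withdrawn.

If water and Tween both release well, keep water. If only Tween does, use it for releasable drug. If neither does, extract the spent specimen to distinguish retained drug from lost drug.

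This comparison selects a medium without identifying the cause. Before claiming sink conditions, meaning enough liquid that solubility does not limit release, heat some drug to mimic processing and measure its solubility in each medium at 37 °C. Check that volume ≥ 3 × drug load / solubility. If the volume falls short, try more liquid first. If it suffices and release stays low, look to the polymer.

Whether the gap extends to other polymers, cooler processing, plain buffers or other amine salts processed near their melting points isn't established. Run the same comparison in those cases before settling on a medium.

Water remains right for dissolving the unheated salt or measuring what a water rinse removes. When you need to know what bacteria or cells encounter in culture, use their medium without surfactant.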